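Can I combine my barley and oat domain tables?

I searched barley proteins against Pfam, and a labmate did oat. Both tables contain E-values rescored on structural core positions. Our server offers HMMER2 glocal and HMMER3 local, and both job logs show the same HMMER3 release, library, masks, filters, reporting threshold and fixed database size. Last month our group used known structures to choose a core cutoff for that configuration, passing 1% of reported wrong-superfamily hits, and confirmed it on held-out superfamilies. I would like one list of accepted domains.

Most people would concatenate the tables and apply the group's cutoff to every row, and that is correct here.

A shared cutoff causes trouble when some rescored hits come from HMMER2 glocal and others from HMMER3 local. Those programs differ in alignment mode and score statistics, and HMMER3's reported wrong hits tend to look more significant after rescoring. Each then needs its own calibration, with HMMER3's cutoff often 100 to 1,000 times stricter.

Your logs show that HMMER3 produced both tables, using the very configuration your group calibrated. There is no difference between programs to correct, so you can proceed normally.

1. Add a species column to each table, and make sure the protein identifiers stay unique when the tables are joined.
2. Set aside hits to any models that have no marked core positions. A core score does not apply to them, so assess them by your ordinary search criteria and label them accordingly.
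3. Concatenate the remaining rows. They describe different proteins, so you have no duplicate searches to pair or average.
4. Keep each row whose core E-value is at or below the established cutoff. Take care to use the rescored column, since the cutoff was not chosen for ordinary E-values.
5. Resolve competing hits on a protein as you usually do, and retain model coverage so that readers can recognize fragments.
6. Record the configuration, the cutoff and the numbers of reported and accepted hits for each cereal.

In your methods section, say that the threshold passed 1% of reported wrong-superfamily hits during calibration. That does not mean that 1% of your accepted domains are wrong, which also depends on how many true and false hits were reported. Last month's calibration can stay in use until someone changes the version, library, filters or reporting threshold.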